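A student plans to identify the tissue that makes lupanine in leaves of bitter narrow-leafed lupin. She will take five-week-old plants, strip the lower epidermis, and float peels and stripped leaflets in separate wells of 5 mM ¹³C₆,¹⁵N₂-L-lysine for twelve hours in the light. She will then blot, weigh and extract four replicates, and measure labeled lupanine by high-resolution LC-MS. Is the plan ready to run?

The abundant old lupanine will not be mistaken for new product, since the instrument easily separates the unlabeled ion at 249.196 from the fully labeled one at 266.240.

The weakness is that each part spends hours away from its organ before being measured. Such an assay reports both what a tissue normally does and how well it tolerates isolation. If two tissues tolerate it unequally, their ranking can reverse.

In this lupin, the epidermis is known to be vulnerable. It is a major producer, yet its peels lose nearly all their alkaloids within six hours in medium. After twelve, the student could find almost nothing there and credit synthesis to the mesophyll. Whether the loss reflects cell death, metabolism or export is unknown, so extracting the medium may not repair the result.

The plan should be reordered so that labeling precedes dissection. She should feed the 5 mM label in water continuously through the cut petioles of whole leaves, giving controls unlabeled lysine. At 0, 6, 10, 18 and 24 hours, she should peel at least three leaves and immediately freeze peel and remainder separately in liquid nitrogen.

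Because product can move in an intact leaf, she must look for the tissue that leads early in both labeled lupanine abundance and percent labeling. Measuring labeled lysine will test whether that tissue is merely better supplied. Finally, she should confirm the site by quantitative PCR for lysine decarboxylase and copper amine oxidase in freshly separated tissues.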